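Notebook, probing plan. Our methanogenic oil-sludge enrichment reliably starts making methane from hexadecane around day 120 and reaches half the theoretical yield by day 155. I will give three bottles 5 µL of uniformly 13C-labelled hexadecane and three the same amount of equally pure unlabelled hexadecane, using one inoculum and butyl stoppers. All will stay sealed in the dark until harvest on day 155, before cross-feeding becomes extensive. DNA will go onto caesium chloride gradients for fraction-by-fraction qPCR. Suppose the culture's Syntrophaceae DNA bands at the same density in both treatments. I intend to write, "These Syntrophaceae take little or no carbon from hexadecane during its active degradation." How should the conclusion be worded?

An unshifted band means little uptake only if these organisms had a real chance to become labelled, so I would start with the amount of carbon. Five microlitres is about 17 µmol of hexadecane, enough for roughly 210 µmol of methane. Even at low syntrophic growth yields, consuming half should produce ample new DNA. Assimilation of unlabelled bicarbonate would reduce the shift, but substantial use of uniformly labelled alkane should still show in fraction-by-fraction qPCR.

Your unlabelled bottles account for GC content, and matched purity makes a contaminant difference unlikely. Cross-feeding mainly creates false positives, so it does little to threaten this negative. Butyl can absorb some hexadecane, but should do so equally in both treatments.

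The weaker link is "during its active degradation". Day 155 comes from the culture's history, presumably on ordinary hexadecane, and nothing in the plan shows that the labelled bottles kept that schedule. There are only 35 days between onset and harvest, following a lag of 120. If the fully labelled substrate or bottle variation lengthened that lag by a quarter, hardly any label would have been consumed. Syntrophaceae DNA from the inoculum would still amplify and band at the light position, just as in the controls, even if these were the principal degraders. Headspace gas distinguishes these cases, provided you measure its label, since residual sludge can also yield methane.

I would withhold that sentence, because delayed degradation is a real, though unproven, risk. Measure labelled methane in each labelled bottle before opening, and harvest only near half the theoretical yield, even if that is after day 155. If the bands then match, you can fairly confidently write, "We detected no hexadecane carbon incorporation into Syntrophaceae DNA during confirmed degradation of labelled hexadecane." Without that measurement, the result is inconclusive.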